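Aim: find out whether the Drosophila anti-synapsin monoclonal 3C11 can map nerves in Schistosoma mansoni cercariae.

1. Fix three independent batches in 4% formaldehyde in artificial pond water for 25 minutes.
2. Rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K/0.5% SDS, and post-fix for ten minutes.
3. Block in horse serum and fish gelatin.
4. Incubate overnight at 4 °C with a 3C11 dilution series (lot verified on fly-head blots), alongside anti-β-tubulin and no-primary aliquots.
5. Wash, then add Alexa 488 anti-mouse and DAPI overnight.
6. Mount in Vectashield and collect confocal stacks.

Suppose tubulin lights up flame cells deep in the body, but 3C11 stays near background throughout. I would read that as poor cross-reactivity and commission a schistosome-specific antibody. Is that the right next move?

Before the antibody ever arrives, synapsin in a cercarial nerve terminal has been through quite a lot. It starts as a protein loosely attached to vesicle surfaces, with long flexible regions. It receives a fairly brief fixation, loses its supporting membranes to Triton, and then meets Proteinase K in SDS. The enzyme dose is low and the exposure short, but SDS unfolds substrates while leaving this protease active. The epitope could be cut, or released on a fragment, and post-fixation cannot recover what has washed away.

Does the tubulin signal exclude that? Bright, deep flame cells show that antibodies cross the surface and that the detection and imaging work, so I am not very worried about general penetration. However, flame cells contain densely packed, stable ciliary microtubules, which could lose much of their tubulin and still shine. Their survival says little about a less abundant, more exposed protein.

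A dead antibody lot seems unlikely given the fly-head blots, and the dilution series makes a poor choice of concentration unlikely too. Those blots, though, test protein that never underwent this fixation and digestion. I also doubt that the target is simply absent, since swimming cercariae have a working nervous system. Sequence divergence between fly and fluke remains plausible, but 3C11 recognizes a conserved region and works in many invertebrates. Poor recognition and a destroyed epitope would give the same dark image in all three batches, and a custom antibody might fail for the same reason if the protein is being lost.

I would hold off commissioning and make one change: split a fixed batch and stain it with and without the Proteinase K/SDS step, keeping Triton and the existing controls in both arms. If nerves appear without digestion, 3C11 is usable. If they stay dark while deep tubulin still stains, poor cross-reactivity becomes much more credible. I am fairly sure the present reading risks discarding a useful antibody.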